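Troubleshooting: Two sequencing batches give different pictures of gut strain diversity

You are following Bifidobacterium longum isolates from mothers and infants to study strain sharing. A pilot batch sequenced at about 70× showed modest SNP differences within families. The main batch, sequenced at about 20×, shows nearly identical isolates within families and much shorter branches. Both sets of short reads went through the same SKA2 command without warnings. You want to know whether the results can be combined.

The likely cause is the default minimum k-mer count of 5. It works well for the deep batch, but in the shallow batch many genuine k-mers fail to reach it. Only (L−k+1)/L of the nominal depth is available for reads of length L, and any k-mer with a base below Q20 is rejected. Each site must then survive in both members of a pair, or in most isolates of a filtered alignment. At 20×, such an alignment may keep well under half its SNPs.

To fix this, rebuild with a threshold that suits the counts.

1. Run `ska cov` with your working k on the main batch, including its weakest libraries. It models the histogram as w·Poisson(1) + (1−w)·Poisson(c), with error fraction w and true k-mer coverage c.
2. Check that the curve follows the histogram. The recommended cutoff marks where the true component first exceeds the error component. For greater sensitivity, use the valley between the peaks.
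3. Return to the FASTQ files and run `ska build` with that `--min-count`. A value near 3 is typical at this depth.
4. Check every isolate with `ska nk`. Totals well below genome size suggest continuing dropout, and totals well above it suggest admitted errors or contamination.
5. Regenerate the distances, examine missing sites pair by pair, and try thresholds on either side. If strain-sharing calls still change, add sequencing or confirm them with assemblies or mapping.

Expect to find about 90% of SNPs afterwards, with a spurious one now and then. Variants hidden by repeats or by another variant within (k−1)/2 bases will remain invisible.

Do not reconcile the batches by rescaling the old distances. Loss estimates come from simulated alignments and may not hold for your pairs. You can check by downsampling pilot reads to 20× and comparing with their full-depth results. Document each batch's depth and threshold.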